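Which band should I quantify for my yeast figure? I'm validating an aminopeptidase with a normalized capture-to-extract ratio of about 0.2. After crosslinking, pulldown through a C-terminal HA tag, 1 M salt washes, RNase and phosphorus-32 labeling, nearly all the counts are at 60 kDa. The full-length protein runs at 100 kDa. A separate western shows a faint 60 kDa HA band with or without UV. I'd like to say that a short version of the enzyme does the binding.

Quantify both, but hold off on that sentence. Breaking yeast releases vacuolar proteases, which could cut crosslinked full-length enzyme into a fragment that labels readily. Your no-UV extract met the same proteases, so its 60 kDa band doesn't prove that a short version exists in cells.

Start by probing the radioactive membrane for HA, because a separate gel cannot establish exact overlap. Confirm that the label needs UV and that an untagged strain gives neither signal. Then divide the background-subtracted counts at 60 kDa by the HA signal at 60 kDa, and do likewise at 100 kDa, avoiding saturation. Pooling the HA would dilute the small form's labeling, and ignoring it as a contaminant could throw away your evidence.

Next, split a lysate and process one portion immediately, one after incubation and one after incubation with extra inhibitors. A band that grows unless protected points to cleavage in the tube. An N-terminal tag helps check for truncation. Claim a subpopulation only once cleavage after lysis is excluded.

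Either way, the 100 kDa form may bind too, with its RNA less exposed to the kinase.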